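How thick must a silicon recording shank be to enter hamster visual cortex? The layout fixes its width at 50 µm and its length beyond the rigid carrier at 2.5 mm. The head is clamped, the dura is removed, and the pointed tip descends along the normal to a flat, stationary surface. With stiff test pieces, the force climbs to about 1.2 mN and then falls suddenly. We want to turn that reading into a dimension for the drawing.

The force climbs because the tissue dimples and pushes back, and it falls when the surface gives way. Until then, the shank is a column in compression. It must therefore remain straight up to the peak force F.

Begin with a small sideways deflection y at position x. Balancing elastic resistance against an axial load P gives EI(d⁴y/dx⁴) + P(d²y/dx²) = 0, where E is Young's modulus and I is the smallest second moment of area. For length L, a bent solution first appears at P = π²EI/(KL)², with K set by the end conditions.

Next, choose those conditions. The carrier prevents both displacement and rotation at the base. If the tip can travel sideways, as when it skids over a ganglion's curved sheath or the ganglion shifts beneath it, K approaches 2. In this preparation the surface is flat, stationary and normal to the shank, so the dimple holds the tip in position while letting it pivot. These are the familiar fixed-pinned conditions, which give K ≈ 0.7.

Now substitute I = wt³/12 for width w and smaller thickness t, and set P equal to F. Rearranging gives

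t = [12F(KL)²/(π²Ew)]^(1/3).

With F = 1.2 mN, KL = 1.75 mm, E = 169 GPa and w = 50 µm, the minimum is about 8 µm.

Because entry force depends on cross-section, measure it again on short pieces near that thickness and repeat the calculation. Then add an allowance for variable forces and manufacturing error. Capacity grows as t³, so 12 µm would carry about 3.9 mN, a little over three times the present estimate.

Last, test the finished shank repeatedly in fresh cortex with a camera and force sensor. A sudden drop indicates entry, whereas bowing without one indicates buckling, at a load you can compare with the prediction. The ordinary fixed-pinned result is the one to use for this drawing.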